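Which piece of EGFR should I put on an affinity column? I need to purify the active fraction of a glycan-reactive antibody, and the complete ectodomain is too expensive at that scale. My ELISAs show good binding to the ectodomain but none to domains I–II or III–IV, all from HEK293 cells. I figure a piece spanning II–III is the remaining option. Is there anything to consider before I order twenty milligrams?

Best answer: Hold the order, because your data have not located the site at the junction. Antibodies can miss a two-domain protein and still bind one of its domains strongly, even with the expression host unchanged. Nobody knows how commonly this happens, but checking costs less than a useless column.

Get small amounts of I, II, III and IV. Run dilution series beside your existing proteins and a little II–III, including domain-specific control antibodies.

Next, take whichever piece binds and disable its N-glycosylation sites one by one. Cover them all, complex-type included. Score each as mutant curve area divided by wild-type curve area, and shortlist the clear drops. Put those mutations into the complete ectodomain, individually and jointly, and try deleting the region too.

That last check matters for your purification. A fragment could capture antibody through a sugar irrelevant to intact EGFR, so retention might not reflect the activity you want. If ectodomain binding falls, pilot a small column with that fragment. Otherwise, the site remains unconfirmed, and the ectodomain is your safer ligand.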